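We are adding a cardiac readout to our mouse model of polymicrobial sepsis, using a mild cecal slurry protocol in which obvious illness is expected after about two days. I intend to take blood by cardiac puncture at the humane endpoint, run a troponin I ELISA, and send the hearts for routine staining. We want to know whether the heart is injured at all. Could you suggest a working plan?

The biggest improvement is to start sampling before the mice look ill. An endpoint value tells you little about injury a day or two earlier. After anthrax lethal toxin, for example, some mice have high cardiac markers within about 6–10 h, yet can have normal values when they sicken two days later with damaged hearts. That late fall differs between laboratories, and sepsis may behave differently again. You need to find out whether your peak is early or late.

Start with a small troponin I pilot. Collect at about 24 and 48 h after the slurry, adding 6–8 h if you can staff it. Score the animals regularly so that you know when signs begin. If they deteriorate faster than expected, move the collections forward.

Check how much serum the ELISA needs. If that volume requires terminal bleeding, assign a separate group to each time. Give every time its own vehicle controls, handled and bled in exactly the same way. I would switch to a venous route, because a needle through the heart can contaminate the blood with troponin.

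Send the hearts for staining if you wish, but do not treat a clean slide as proof of health. In the toxin model, wild-type sections reportedly appear normal while markers are high. Electron microscopy detects later damage there, so it is worth trying in your mice. Small pieces of ventricle can be fixed in 4% paraformaldehyde/2.5% glutaraldehyde.

Then let the pilot set the main experiment. If troponin rises early and returns to baseline, use the early collection. If it is up at 48 h, retain both 24 and 48 h. If it is still climbing, add 72 h, provided the mice have not reached their humane endpoint.

For now, amend the protocol to include timed venous bleeds, and run the pilot before ordering the full cohort.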